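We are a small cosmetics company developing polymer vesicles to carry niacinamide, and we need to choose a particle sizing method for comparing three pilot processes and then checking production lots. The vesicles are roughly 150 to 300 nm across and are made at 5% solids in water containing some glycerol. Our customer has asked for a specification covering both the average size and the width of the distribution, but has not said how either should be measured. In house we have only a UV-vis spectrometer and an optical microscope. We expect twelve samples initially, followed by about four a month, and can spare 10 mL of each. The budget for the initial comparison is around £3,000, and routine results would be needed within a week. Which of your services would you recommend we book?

I'd book dynamic light scattering (DLS) for both the pilot comparison and the production lots, plus cryo-TEM on one sample per process. DLS suits 150 to 300 nm vesicles, needs under 1 mL, and gives both numbers your customer wants: the Z-average diameter and the polydispersity index (PDI) as a rough guide to width. Neither of your own instruments can size these reliably.

I'd arrange the work like this:

1. Agree with your customer that the specification will be Z-average and PDI by DLS to ISO 22412, since different techniques give different sizes. Quote PDI as a consistency check, without converting it to a percentage width.
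2. Send 2 to 5 mL of each sample, unfrozen, ideally as four independent batches per process. Include some vesicle-free liquid containing the same glycerol and niacinamide levels, so dilution doesn't cause osmotic swelling.
3. Request a dilution series on one sample, starting around a hundredfold, because 5% solids is too concentrated for standard DLS. The analysis must use the diluent's actual viscosity, or the glycerol will inflate the sizes.
4. Have all twelve measured in triplicate at 25 °C, and compare processes on batch consistency as well as size. A PDI below about 0.2 is a reasonable target, but DLS underweights small particles, so even values below 0.1 don't prove uniformity and small gaps can misrank processes.
5. Before choosing, have several hundred vesicles per process sized by cryo-TEM, and compare standard deviation divided by mean. This also shows whether they're hollow, which DLS cannot.
6. Set provisional limits from the chosen process, then review them after about ten lots, keeping the dilution and scattering angle fixed.

At typical contract rates, twelve DLS samples should fit within £3,000 and a week is a realistic turnaround, but have both confirmed in the quotation. If imaging stretches the budget, limit it to the leading one or two processes.

Nanoparticle tracking analysis is the better choice if your customer wants number-based D10, D50 and D90 values, or if PDIs exceed about 0.3. At four samples a month, outsourcing makes more sense than buying an instrument. Before sending each lot, check a drop under your microscope for large aggregates, which can skew DLS badly.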